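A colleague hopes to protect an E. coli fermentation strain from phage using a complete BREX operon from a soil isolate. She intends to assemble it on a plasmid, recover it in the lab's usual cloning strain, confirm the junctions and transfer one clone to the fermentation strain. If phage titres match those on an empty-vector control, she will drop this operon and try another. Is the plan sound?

An operon broken during cloning gives the same titres as one that never protected. BrxL-mutant assemblies of the Acinetobacter sp. 394 BREX operon can emerge from DH10B almost uniformly inactivated, whereas direct transformation into ER2683 gives intact copies. Her operon may behave differently, but that is reason to check, and junction reads would miss damage elsewhere. She should split one assembly between her cloning strain and a second host, ideally one known to maintain active BREX, then sequence several whole plasmids from each. She should reject the operon only if a copy verified intact in the fermentation strain fails to protect.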